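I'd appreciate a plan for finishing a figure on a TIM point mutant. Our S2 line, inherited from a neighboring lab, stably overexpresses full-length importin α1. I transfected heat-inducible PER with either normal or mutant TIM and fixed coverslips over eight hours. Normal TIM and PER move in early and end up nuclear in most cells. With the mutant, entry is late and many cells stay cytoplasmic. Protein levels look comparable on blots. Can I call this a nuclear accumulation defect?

Go ahead with the direct comparison, and call it a nuclear accumulation defect if it replicates. Late, partial entry is ambiguous when the host cells may be short of importin α1, the receptor that admits TIM with PER attached. In those cells, wild type struggles too, and the first job is to see whether extra importin helps. Your line already supplies the full-length protein, and your wild-type control enters promptly, so a shortage does not explain the mutant's behavior.

For the figure, run both constructs side by side in independent transfections with equal DNA amounts and identical heat shocks. Fix hourly through four hours, then at six and eight. Have someone code the slides, and classify at least 100 expressing cells per condition as nuclear, uniform or cytoplasmic.

Plot those categories separately for each protein, and compare when entry starts and where it levels off, using transfections as replicates. Describe the cell line in the legend, and state the conclusion as impaired PER/TIM nuclear accumulation in these S2 cells.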